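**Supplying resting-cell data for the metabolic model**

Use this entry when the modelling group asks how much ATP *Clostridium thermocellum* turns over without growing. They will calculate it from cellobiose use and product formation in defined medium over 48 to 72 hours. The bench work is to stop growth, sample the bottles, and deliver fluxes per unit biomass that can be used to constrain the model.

1. **Stop growth by limiting sulfur.** Simply dropping the nitrogen source makes washed wild-type cells stall after about a day at 55 °C, leaving around half of a 5 g/L cellobiose supply. The model would read that as very low ATP demand. Sulfur-limited cells ferment without growing, though our preference for them does not come from a side-by-side test.

2. **Prepare the medium.** Retain urea, leave out sodium sulfate, and lower cysteine tenfold to 0.01 g/L. Exclude sulfide and other bulk sulfur sources, which would undermine the arrest. Remove oxygen thoroughly, since little reductant remains.

3. **Wash growing cells anaerobically.** This prevents sulfur carryover. Inoculate at an OD600 of about 0.6 to 0.7. Add complete-medium bottles to confirm that the cells can grow and sugar-free bottles to measure background products.

4. **Wait for the plateau.** The cells double about once before arrest. Start timing then, so that growth costs stay out of the estimate.

5. **Measure glucose with cellobiose, lactate, acetate and ethanol.** Calculate rates and yields from moles of cellobiose consumed minus half the moles of glucose released. Otherwise, the model earns ATP from unfermented sugar. Release is especially marked at 55 °C or with added ethanol.

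6. **Deliver a flux for each interval.** Rates drop rapidly at 55 °C and more gradually at 45 to 50 °C, so one average misleads. Identify the cells as sulfur-limited, because lactate becomes a major product in this state.

7. **Verify that activity lasts.** Wash one culture free of urea and sulfur sources, and divide it between urea-free and sulfur-limited media. Aim for similar OD at arrest and supply enough sugar for the entire assay. Compare corrected rates per biomass by interval since arrest. This picks a method but does not explain a stall.

8. **Choose the dataset.** Urea-free data are acceptable if those cells remain active throughout. If both cultures fade with sugar remaining, shorten the assay or try sulfur limitation at 45 to 50 °C. If only urea-free cells stall, send the sulfur-limited fluxes.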